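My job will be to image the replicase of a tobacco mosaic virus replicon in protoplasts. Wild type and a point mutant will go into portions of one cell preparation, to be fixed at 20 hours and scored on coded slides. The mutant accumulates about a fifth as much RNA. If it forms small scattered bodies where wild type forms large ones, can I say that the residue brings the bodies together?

Seeing what I hope to see is the obvious danger, but the coded slides deal with that. Harder to escape is that my two samples differ in output as well as in one residue. Structures that grow as their contents accumulate may stay small under any handicap at all.

With less RNA, and presumably less replicase, scattered bodies might be what every struggling replicon makes. I'd then be inventing an assembly function. Expressing the protein without replication is tempting, but in hepatitis C, NS5A patterns from plasmids don't always match those in replicons. Even there the evidence differs among labs, so in plant cells I can only suspect the problem and test for it. Whatever an expression construct showed, I'd want it confirmed during replication.

I'll ask for two mutants in a functionally separate region that also reach about a fifth of wild-type RNA, and verify comparable RNA and replicase levels at 20 hours. They'll be imaged with the test mutant, wild type and a polymerase-dead control, with position and number scored separately across independent preparations. Scattering in those two would leave my claim unproven. Large bodies in both would let me say that reduced replication alone isn't the explanation.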